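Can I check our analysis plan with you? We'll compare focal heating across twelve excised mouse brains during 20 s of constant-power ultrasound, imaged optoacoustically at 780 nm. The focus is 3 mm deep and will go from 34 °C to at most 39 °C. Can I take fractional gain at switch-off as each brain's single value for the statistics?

Light penetration is the usual worry, but 3 mm is well within reach.

An endpoint can mislead when treatment changes a second factor that opposes the one of interest. During brain ablation, the focal signal can fall while heating continues, probably because coagulated tissue scatters light away. Reports of that are mixed, so people making lesions should check their own traces.

That reversal requires coagulation, though, and 20 s at no more than 39 °C won't coagulate brain. Light delivery should stay essentially steady while the signal follows temperature upward.

Go ahead with your endpoint. Take B as the median of about 10 s of baseline, calculate (S − B)/B from the focal signal S at switch-off, and enter one value per brain.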